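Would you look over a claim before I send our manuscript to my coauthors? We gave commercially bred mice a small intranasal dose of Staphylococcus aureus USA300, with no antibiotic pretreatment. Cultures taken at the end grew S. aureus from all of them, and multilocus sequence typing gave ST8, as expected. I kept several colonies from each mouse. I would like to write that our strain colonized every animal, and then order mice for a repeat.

For now, write "ST8 carriage of unconfirmed origin." Commercial mice can harbor their own ST8 S. aureus and yield only that strain, so total failure can resemble total success.

Sequence the spa repeat region of your saved colonies and your stock. A different type points to another strain. Since baseline carriage is unknown, confirm matches with whole genomes or a validated strain-specific marker, and count only confirmed animals.

For the repeat, take nasal and fecal cultures from each shipment before dosing, set carrier cages aside, and include separately caged sham controls.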